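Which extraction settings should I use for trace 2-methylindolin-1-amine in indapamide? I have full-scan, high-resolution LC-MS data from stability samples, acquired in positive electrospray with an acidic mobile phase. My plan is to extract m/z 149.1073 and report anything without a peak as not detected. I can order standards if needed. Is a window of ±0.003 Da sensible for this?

The width is a reasonable start, but centre your main trace on 147.0917. Your amine is easily oxidised, possibly in the source, and can show up largely as [M+H−2H]⁺, 2.01565 Da below the protonated molecule. Your planned window would exclude that signal and could give false negatives. Keep 149.1073 as a separate supporting trace, and accept that it may vanish at low levels.

Do order standards, ideally including the degradant 2-methylindol-1-amine. Its [M+H]⁺ has exactly the same formula as your new target ion, so you need retention time to tell them apart. Superimposable peaks in the two traces suggest oxidation after separation, while a 147 peak elsewhere suggests a different substance.

This behaviour is not well established across instruments. Look at a freshly prepared standard in full scan with low collision energy, then keep the ion with the best repeatable signal-to-noise ratio in spiked sample. Because oxidation can vary, confirm that the ratio and response stay steady with concentration, matrix and injection order before you report anything as not detected.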